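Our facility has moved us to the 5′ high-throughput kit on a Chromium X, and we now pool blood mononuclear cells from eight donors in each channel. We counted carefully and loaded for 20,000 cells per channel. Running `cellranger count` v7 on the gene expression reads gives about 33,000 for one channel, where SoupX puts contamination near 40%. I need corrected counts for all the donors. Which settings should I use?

Most people would first set a lower contamination fraction by hand, or rerun with `--expect-cells`. The former leaves doubtful barcodes in the data, and the latter guides calling without capping it. Your 13,000 surplus calls need attention whichever kit produced them. Droplets containing only ambient RNA look wholly contaminated to SoupX and can drive its estimate up severalfold, costing every donor real counts.

Draw a histogram of log UMIs for that channel. If a distinct low hump appears, rerun with `--force-cells=24000`, a fifth above your target. The hump should become smaller but still be there. If it has gone, you may have cut into good cells, so try 28,000.

Put a threshold at the minimum between the humps, choosing it afresh for each affected channel. Cluster provisionally and remove what falls below it, except groups with their own markers, since blood contains real RNA-poor populations. Recluster and run `autoEstCont` with the complete raw matrix loaded.

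Experience with this fix comes from a different tissue, so verify that several nearby caps give much the same estimate before using `adjustCounts`.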